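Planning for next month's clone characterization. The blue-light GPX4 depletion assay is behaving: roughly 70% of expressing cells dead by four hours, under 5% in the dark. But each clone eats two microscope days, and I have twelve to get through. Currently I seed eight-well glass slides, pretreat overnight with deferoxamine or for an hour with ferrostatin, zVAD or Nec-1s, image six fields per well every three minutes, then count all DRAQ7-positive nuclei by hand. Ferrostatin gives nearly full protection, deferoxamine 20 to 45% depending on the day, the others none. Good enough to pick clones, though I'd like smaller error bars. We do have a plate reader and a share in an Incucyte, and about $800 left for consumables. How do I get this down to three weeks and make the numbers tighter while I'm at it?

Move the screen to 96-well plates in the Incucyte, automate the counting, and save the microscope for your finalists. The assay is working, and ranking clones doesn't need three-minute frames or every inhibitor.

1. Use week one to transfer the assay with your current cells. Activate on an external blue LED array at your present irradiance, checking that it is even across the plate. Confirm that your Incucyte's optical module detects DRAQ7, or switch to a compatible death dye, and check automated counts against a few hand-counted fields.

2. Screen all twelve clones in week two, on three separate days. Run vehicle and ferrostatin in triplicate, with six clones and your reference line per plate, plus matching dark plates. Seed about 5,000 to 8,000 cells per well, let them settle for 20 minutes at room temperature, and fill the outer wells with PBS.

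3. Take three or four 10x fields every 30 minutes for six hours. Identify expressing cells with one green image just before activation, since the tag is degraded too. Otherwise leave that channel off, because its blue excitation can activate the construct.

4. Report the fraction dead, since raw DRAQ7 counts vary with seeding. Get totals by adding Triton X-100 to 0.1% at the end and rescanning. If expression is mixed, score expressing cells separately. Rank by time to half-maximal death, dark survival and rescue, treating each day as one replicate.

5. In week three, give the best two or three clones the full inhibitor panel and a GPX4 blot, then film the top two. Replace overnight deferoxamine with membrane-permeable 2,2'-bipyridyl at 100 µM, added 30 to 60 minutes before light and left in. Deferoxamine enters poorly and may only block spread to neighbors, which pooled counts would show as variable partial rescue. This may not hold in your cells, so compare both in week one at consistent density, using single-use frozen aliquots and a dark bipyridyl well for toxicity.

Plates, dye and chelators should come to roughly $500 to $700. Book the Incucyte now. If you can't get enough time, use CellTox Green on the plate reader at four hours, normalized to lysed wells, which loses the kinetics but is adequate for a shortlist.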